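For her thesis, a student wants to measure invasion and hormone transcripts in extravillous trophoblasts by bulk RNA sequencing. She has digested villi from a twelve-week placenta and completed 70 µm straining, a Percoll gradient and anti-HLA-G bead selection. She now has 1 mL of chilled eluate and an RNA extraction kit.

**Why would extracting everything mislead her?**

The eluate can also contain syncytiotrophoblast fragments, which are dimly HLA-G-positive and survive all three purification steps. Each adds several cells' worth of RNA, inflating hormone transcripts.

**How can she recognize them?**

She should view an aliquot with bright field and Hoechst. Fragments are large and enclose multiple nuclei, while her target cells are smaller and have one.

**What must she do before lysis?**

She should spread the suspension in a dish, separate the populations by size with a micropipette under the microscope, and recount to confirm removal.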